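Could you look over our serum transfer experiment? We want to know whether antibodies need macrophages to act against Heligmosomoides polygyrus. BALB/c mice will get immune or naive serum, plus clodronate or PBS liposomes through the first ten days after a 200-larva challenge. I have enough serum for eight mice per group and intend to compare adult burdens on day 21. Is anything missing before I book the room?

Your depletion spans days 7–9, when worms break out of the intestinal wall. Phagocyte-depleted mice can bleed fatally then. Clodronate can cost you more than half of even a vaccinated group, so do not assume serum will prevent losses.

The evidence is sparse and may not carry over to your strain. Begin with a few depleted mice on each serum, plus uninfected depleted mice to reveal harm from clodronate itself. Agree humane endpoints, watch weight, pallor, posture and faecal blood through days 6–10, and inspect casualties for bleeding.

If you lose animals, collect matched groups on days 5–6. That captures establishment and recruitment, although it is too early for expulsion. A smaller challenge for everyone needs another pilot.

Base the late analysis on the burden difference between depleted and undepleted immune-serum recipients, with a confidence interval. Undepleted naive-serum recipients verify infection. Put survival next to every count, flag sparse survivors as potentially biased, and label lost groups unavailable. Finally, verify intestinal depletion and look for live worms in the wall.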